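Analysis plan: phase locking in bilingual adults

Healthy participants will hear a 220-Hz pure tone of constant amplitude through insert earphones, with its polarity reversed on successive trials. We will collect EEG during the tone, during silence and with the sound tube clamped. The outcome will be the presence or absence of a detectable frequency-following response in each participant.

We will specify 220 Hz as the only target before viewing the data. More targets would be warranted if this tone were amplitude-modulated at 40 Hz, because healthy listeners then occasionally pass at the upper sideband alone, although evidence for this is limited. Sidebands away from mains harmonics would then count alongside the carrier, subject to noise and leakage controls. Our tone is unmodulated and has no such sidebands.

Trials will be averaged in the time domain for each polarity, and the two averages subtracted, since summing would cancel the response at the tone's frequency. From the resulting power spectrum we will subtract resting power. A permutation test will compare each bin with the mean of the rest, and a significant peak must fall within ±2 Hz of the target.

Separate, matched silent epochs will verify the false-positive rate, and peaks persisting under clamping will be rejected. Failures will be reported as "not detected" after a review of noise and trial count, without implying impairment. Every participant will be classified on 220 Hz alone.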